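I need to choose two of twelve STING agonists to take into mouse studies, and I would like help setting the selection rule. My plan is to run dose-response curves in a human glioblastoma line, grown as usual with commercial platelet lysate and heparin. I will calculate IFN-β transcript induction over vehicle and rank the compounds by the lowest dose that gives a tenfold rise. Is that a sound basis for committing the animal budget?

First put all wells in 10% fetal bovine serum without lysate or heparin, ideally using cells never grown in lysate. Your rule depends on a resting denominator. DBTRG-05MG glioblastoma cells in UltraGRO lysate and heparin have elevated STAT1, STAT2 and IRF3 phosphorylation without any agonist, even at 2.5% lysate, and at 5% their IFN-β transcripts rise. Fold induction hides this. Your culture may do the same, which could shift the doses that reach tenfold. Check any lysate-grown stock against never-exposed cells, then pick your two compounds from the curves obtained in serum.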